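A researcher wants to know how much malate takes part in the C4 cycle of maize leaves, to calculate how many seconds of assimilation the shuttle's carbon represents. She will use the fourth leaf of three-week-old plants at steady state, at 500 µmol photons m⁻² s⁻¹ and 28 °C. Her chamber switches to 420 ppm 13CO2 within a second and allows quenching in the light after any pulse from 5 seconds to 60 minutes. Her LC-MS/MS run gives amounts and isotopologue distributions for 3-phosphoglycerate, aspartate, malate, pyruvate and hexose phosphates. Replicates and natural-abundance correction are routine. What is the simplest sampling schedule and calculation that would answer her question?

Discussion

The required time is the amount of malate in the shuttle divided by the assimilation rate. An extract, however, combines that malate with a potentially much larger store in vacuoles and nonphotosynthetic cells. Total malate would overstate the answer, so the label must distinguish the pools.

New carbon enters malate at C4 and leaves on decarboxylation in the bundle sheath. The other three carbons return through pyruvate and acquire label more slowly, by exchange between 3-phosphoglycerate and PEP. Average atom enrichment would therefore undercount active molecules early on. The useful quantity is total malate multiplied by one minus the unlabelled fraction, which counts each labelled molecule once. Scrambling by fumarase moves label within a molecule and leaves that count unchanged.

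Unlabelled CO2 leaking back from the bundle sheath initially dilutes the supply, but this fades as the shuttle turns over, and respiration is small beside fixation at this irradiance. Aspartate, made from the same oxaloacetate, shows when the incoming molecules approach full labelling. The complication that survives is movement of labelled malate into storage. Even one percent of the flux, diverted for an hour, would add 36 seconds of apparent assimilation, possibly rivalling the answer. A single long pulse thus risks overestimation, while a very short one misses saturation.

She should quench at 0, 15, 30 and 60 seconds and at 2, 5 and 10 minutes, then fit labelled malate to a saturating exponential plus a straight line. The exponential's amplitude estimates the active pool, and the line absorbs storage. Dividing that amplitude, in µmol per square metre, by net assimilation measured under the same conditions before the switch gives seconds, counting one deliverable carbon per malate. Multiplying by four would include the recycled carrier skeleton. This estimate should be reasonably secure provided the curve shows a clear bend between its fast and slow phases.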